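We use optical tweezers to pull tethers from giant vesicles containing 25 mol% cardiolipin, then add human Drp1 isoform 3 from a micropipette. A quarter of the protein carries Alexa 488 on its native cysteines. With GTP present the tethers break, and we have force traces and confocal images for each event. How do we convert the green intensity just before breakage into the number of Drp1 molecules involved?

That conversion assumes labeled molecules assemble like unlabeled ones, which may be breaking your tethers unaided. Alexa 488 maleimide can wipe out lipid-stimulated hydrolysis and sometimes binding.

Experience varies among labs, so check yours without any unlabeled protein. It must bind membranes and hydrolyze GTP clearly faster with cardiolipin liposomes than without. Use wild type as your benchmark.

If it fails, screen replacements the same way. BODIPY-FL iodoacetamide can retain stimulation but risks aggregation. Neither GFP position is harmless, but an equal mixture of C-terminal mEGFP fusion and untagged Drp1 is a reasonable start.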